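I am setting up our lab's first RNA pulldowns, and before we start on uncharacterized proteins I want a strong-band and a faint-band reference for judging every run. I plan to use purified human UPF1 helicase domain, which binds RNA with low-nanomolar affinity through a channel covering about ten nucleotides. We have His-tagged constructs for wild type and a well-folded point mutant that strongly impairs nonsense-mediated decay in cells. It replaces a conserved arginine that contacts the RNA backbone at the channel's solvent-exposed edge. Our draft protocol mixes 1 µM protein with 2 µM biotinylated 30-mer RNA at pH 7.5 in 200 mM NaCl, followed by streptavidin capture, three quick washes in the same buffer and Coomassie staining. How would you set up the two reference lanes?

It is tempting to use wild type for the strong band and the mutant for the faint one, but we need a reason to expect the mutant to bind poorly in this tube. Failure of decay in cells doesn't establish that, since it could reflect defective translocation or ATPase coupling. Losing one contact at an exposed edge may weaken binding only modestly, though labs report mixed results on whether such mutants keep a strong pulldown band.

Our concentrations would also hide a sizeable defect. With 2 µM RNA and 1 µM protein, at least 1 µM RNA stays free. If we assume a wild-type Kd of 10 nM, the bound fraction is about 1,000/(1,000 + 10), or 99%. A tenfold weaker mutant gives 1,000/1,100, or 91%, and even a hundredfold weaker one gives at least 1,000/2,000, or half.

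Could the washes in 200 mM salt separate them? Assuming an association rate of 10^5 per molar per second, a 100 nM binder stays bound for about 1/(10^5 × 10^-7) = 100 seconds. That is comparable to quick washing, so a severalfold change either way could give a strong band or almost nothing. We can't build a dependable reference on that.

Using less wild type gives us direct control. Assuming a 50 µL reaction and a 90 kDa domain, we have 50 pmol × 90 ng/pmol = 4.5 µg. If we recover a third, that is 1.5 µg, and a tenth of that is 150 ng, which should be faint but visible with colloidal Coomassie.

So let's use wild type for both lanes, at 1 µM and about 0.1 µM, in separate pulldowns with identical RNA, beads and washes. We can be fairly confident of a clear strong and faint pair, though recovery is a guess. We should adjust the lower input in one pilot before fixing it, and include a no-RNA control to show that the faint band exceeds sticking to the beads.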